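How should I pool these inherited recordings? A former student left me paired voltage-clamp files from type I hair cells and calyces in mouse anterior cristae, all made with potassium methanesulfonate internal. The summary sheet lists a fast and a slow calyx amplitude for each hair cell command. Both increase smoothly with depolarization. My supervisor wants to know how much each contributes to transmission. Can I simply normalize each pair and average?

First establish that a hair cell was still attached during each run. A potassium electrode that has come unsealed releases K+ whenever you command it positive, and the nearby calyx responds with graded fast and slow currents. Both columns of your sheet could be artifactual, and normalizing would disguise that.

Find the original presynaptic traces, with no leak subtraction. Small pulses near −100 mV should show membrane charging transients, and larger ones should show nonlinear activation followed by tails. Reject runs that instead look like a resistor, with a straight current-voltage line through zero after offset correction. Holding voltage over holding current helps too: above roughly 100 MΩ is usable, while near 10 MΩ is essentially an open pipette. Don't sort by step current size, since healthy type I cells can conduct almost as much.

Then inspect the calyx. Mirror-image jumps at onset and offset are a warning. So is a slow time constant within about 10% of that from its own +10 mV test pulse.

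Pool only validated runs. Wherever the presynaptic trace is missing, leave the response out of your transmission estimate.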